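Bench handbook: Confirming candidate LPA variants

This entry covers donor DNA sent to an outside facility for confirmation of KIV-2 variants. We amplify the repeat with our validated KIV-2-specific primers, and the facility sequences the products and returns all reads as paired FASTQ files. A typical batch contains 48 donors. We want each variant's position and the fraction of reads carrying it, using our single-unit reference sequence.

Align these reads directly to the single unit, as usual.

1. **Use the complete FASTQ files.** Whole-genome remapping is needed when reads would be extracted from an unvalidated genome alignment, which may have confused KIV-2 with neighboring kringles. Here the primers selected the material, and no earlier alignment filtered it.

2. **Run the validated amplicon settings and call down to about 1%.** A true variant may occur in only one copy among dozens.

3. **Report positions and fractions.** The reads cannot show which copy carries each variant.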